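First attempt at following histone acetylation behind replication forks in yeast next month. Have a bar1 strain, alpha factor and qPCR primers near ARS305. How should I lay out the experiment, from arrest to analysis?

I'd run a synchronous release from G1 and ChIP for H3K56ac, which marks newly deposited histones, alongside total H3 at every time point.

Grow a MATa culture in YPD to an OD600 of 0.2 to 0.3, allowing 50 ml per sample. Add 50 ng/ml alpha factor for 2.5 to 3 hours, until over 95% of cells are unbudded shmoos, and take your G1 sample. Wash twice and release into fresh medium with 50 to 100 µg/ml Pronase, because bar1 cells recover poorly if any pheromone remains. Releasing at 23 to 25°C spreads out S phase and makes it easier to sample.

Do one rehearsal with flow cytometry alone to find when replication starts. Expect to sample at roughly 15, 20, 25, 30, 35, 40, 50 and 60 minutes, saving 1 ml in ethanol each time for flow. Fix in 1% formaldehyde for 15 minutes, quench with 125 mM glycine, wash cold and freeze the pellets. Bead beat with protease inhibitors, 10 mM butyrate and 10 mM nicotinamide, since sirtuins remove this mark. Shear to about 300 bp and split each lysate into input, H3K56ac, H3 and IgG.

Order extra primers now for about 2, 5, 10 and 15 kb from ARS305, heading away from ARS306, plus a late region such as ARS501. Forks travel roughly 1.5 to 2 kb per minute, so closely spaced sites will look simultaneous. An rtt109 deletion or K56R strain is the best specificity control.

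Calculate percent input using each time point's own input, then plot H3K56ac over H3 across three independent releases. The inputs also give you replication timing, as copy number rises relative to the late locus. You should see acetylation appear at the origin first and spread outwards with replication.

If the wave is too blurred, release into 200 mM hydroxyurea and sample at 30, 60 and 90 minutes. This keeps forks near early origins, although you are then studying stressed forks.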